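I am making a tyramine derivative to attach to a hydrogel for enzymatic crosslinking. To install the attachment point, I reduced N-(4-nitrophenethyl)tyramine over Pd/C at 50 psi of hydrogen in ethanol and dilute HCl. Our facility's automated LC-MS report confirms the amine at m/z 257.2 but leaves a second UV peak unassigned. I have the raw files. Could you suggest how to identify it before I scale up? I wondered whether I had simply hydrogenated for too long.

Check for chlorination before shortening the reaction. With a phenolic morphinan, hydrogenation in HCl can yield a monochlorinated amine, probably substituted on the phenol ring, even though these conditions often strip aryl chlorine. The evidence is slight and may not carry over, but your compound also has an electron-rich phenol.

Open the positive-ion data and look 33.96 above your product, at m/z 291.1. One chlorine gives a coeluting partner at 293.1 with about a third of the intensity. See whether both line up with the unassigned UV peak. Negative mode can mislead you because a chloride adduct gives the same pair. Check also for hydroxylamine at +16 and for added hydrogen in multiples of +2.

If chlorine is present, estimate the level by UV and isolate the compound. Three phenol-ring protons instead of four in the NMR spectrum would place it on that ring. Remove it before coupling, since it can also attach to your gel, and scale up using the free base with acetic acid instead of HCl.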